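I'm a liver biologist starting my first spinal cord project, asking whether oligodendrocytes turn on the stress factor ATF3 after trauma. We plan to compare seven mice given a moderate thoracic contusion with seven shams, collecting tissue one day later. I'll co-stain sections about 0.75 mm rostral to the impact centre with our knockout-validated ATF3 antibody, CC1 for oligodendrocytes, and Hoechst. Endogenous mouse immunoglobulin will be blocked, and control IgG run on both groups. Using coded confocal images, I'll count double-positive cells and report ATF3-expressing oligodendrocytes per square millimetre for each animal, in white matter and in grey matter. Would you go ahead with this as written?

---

What could make a false double-positive cell? Mouse immunoglobulin floods a contused cord, but your block and IgG controls address that. The knockout validation covers ATF3, and coded confocal images limit bias and overlap. That leaves cell identity resting on CC1 alone.

How injured is the tissue at 0.75 mm? A mouse impactor tip is a little over a millimetre wide. So you are sampling barely beyond its edge, where I expect many surviving neurons to be severely stressed. Injured neurons induce ATF3 strongly within a day.

Could they also stain with CC1? The antibody was raised against APC, but it recognises the RNA-binding protein QKI7. Quaking proteins are not exclusive to oligodendrocytes. Astrocytes make them, and mature neurons normally keep them low. CC1 therefore relies on a difference in expression, and I can't assume that survives trauma.

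Would a little stray labelling matter? Suppose a field holds 100 oligodendrocytes and 100 neurons, with ATF3 in 3 and 40 of them respectively. If a quarter of those stressed neurons gain CC1, I count 13 double positives, and 10 are wrong. These numbers are illustrative, but they show how easily the wrong cells could dominate. Would your controls notice? No, because the binding would be real and absent from shams. Size is also a weak guide when injured neurons shrink.

So I wouldn't run it quite as written. I am unsure how much CC1 will spread, but the risk is serious enough to undermine your conclusion, especially in grey matter. I would add SOX10 and require it in the same nucleus as ATF3 before counting any CC1-positive cell. I would also stain adjacent sections for NeuN, CC1 and ATF3 to see whether neurons explain the rejected cells.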